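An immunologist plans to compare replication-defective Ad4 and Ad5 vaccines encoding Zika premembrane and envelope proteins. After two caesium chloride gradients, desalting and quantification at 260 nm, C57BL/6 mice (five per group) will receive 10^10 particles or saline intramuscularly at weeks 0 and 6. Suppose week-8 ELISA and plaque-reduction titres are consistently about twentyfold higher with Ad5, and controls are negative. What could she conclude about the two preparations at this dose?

Let's begin with what we have matched. Absorbance at 260 nm estimates physical particles, whether or not they can infect, so the Ad4 stock could deliver fewer functional units in its 10^10 particles. Two caesium chloride gradients remove most empty capsids and free nucleic acid, but they leave full, inactive particles.

How much would that matter? If antibody rose roughly in proportion to delivered dose, we would need about a twentyfold infectivity gap to explain everything, and more if the response were flattening. A severalfold gap is plausible and could contribute. But her question concerns these preparations at this particle dose, which is a standard way to dose adenoviral vaccines. Infectivity per particle is part of what she is comparing, so even a large gap would help explain her result without overturning it.

We might also wonder whether the two vectors enter mouse cells differently, or whether antivector antibodies blunt one boost more. Either could happen, but both are again part of how each vaccine performs on this schedule. Meanwhile, agreement between ELISA and plaque reduction, with negative controls, tells us that the difference extends to functional antibody.

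She can therefore conclude that, at 10^10 particles given intramuscularly at weeks 0 and 6, the Ad5 preparation induces about twentyfold higher Zika binding and neutralising titres than the Ad4 preparation in C57BL/6 mice at week 8. Attributing that to the serotype itself would require infectious titres, antigen expression measurements and independent lots, and the result does not rank T-cell responses, protection or performance in people.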